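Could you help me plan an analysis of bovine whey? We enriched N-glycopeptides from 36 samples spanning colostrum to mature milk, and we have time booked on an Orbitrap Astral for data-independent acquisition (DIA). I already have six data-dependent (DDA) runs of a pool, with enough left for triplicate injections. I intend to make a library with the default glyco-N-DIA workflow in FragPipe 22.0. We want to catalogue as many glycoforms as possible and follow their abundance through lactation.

Build your catalogue by searching the DIA spectra directly. The workflow you propose exports only glycans with UniMod identifiers, so nearly half of your identifications could disappear before matching begins. Extra DDA runs and a longer glycan list feed into the same filter.

1. Set the precursor range from your DDA identifications. A starting point from plasma is m/z 955–1655, with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, and higher energy depletes informative Y ions.
2. Search in Byonic with precursor mass and charge computed from MS1. Allow two precursors per scan, with tolerances of 10 ppm for precursors and 20 ppm for fragments. Filter each run to a 1% false discovery rate, and require repeat detection in the triplicates. Expect only about a quarter of this depth from DIA-Umpire followed by MSFragger, and almost nothing from MSFragger treating DIA as DDA.
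3. Before quantifying the cohort, search the DDA runs and export the library. Reduce both the accepted identifications and the library to unique peptide-glycan pairs. Divide pairs exported by pairs identified, overall and per composition. Look up vanished compositions in the builder's UniMod table.
4. Try extending that table, or use a builder that accepts arbitrary masses. Both repairs are untested, so recalculate retention and confirm that restored glycans receive quantities. Failing that, report direct-search coverage and explain that the lactation profiles cover a subset.
5. Examine Y ions and monoisotopic peaks for key hits. Two fucoses differ from one sialic acid (NeuAc) by just 1.02 Da, and oxidation mimics the hexose-fucose difference. Peptide-level error control does not validate glycans.

Support for this plan is limited to plasma, and engines control errors differently, so check both routes on your whey pool first. Keep the library hits too, because direct searching will miss some of them.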